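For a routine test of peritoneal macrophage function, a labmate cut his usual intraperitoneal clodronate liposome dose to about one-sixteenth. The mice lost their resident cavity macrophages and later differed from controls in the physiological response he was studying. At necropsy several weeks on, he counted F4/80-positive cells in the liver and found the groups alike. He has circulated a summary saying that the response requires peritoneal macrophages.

His necropsy counts show that the liver was populated at the end, but they cannot identify its occupants. At 0.0625 mg, circulating liposomes still destroy most Kupffer cells within 24 hours. Monocyte-derived cells then fill the vacancies and stain for F4/80 as well.

The most useful repeat adds a harvest one day after injection, followed by others when the experiment begins and ends. Each should include liver, omentum and lavage, with matched controls. He should count all F4/80-high, CD11b-intermediate Kupffer cells before asking what fraction express TIM4. If the count recovers while that fraction stays low, replacement has occurred. Over longer intervals TIM4 returns, making fate mapping necessary. Omental loss is less firmly established, and he can check it by examining TIM4 separately in CD102-positive and CD102-negative macrophages.

For now, his summary should attribute the response to depleting macrophages at several sites. A narrower claim needs separate support, such as rescue by 100,000–200,000 purified congenic cavity macrophages transferred eight days after dosing, with their destinations verified.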